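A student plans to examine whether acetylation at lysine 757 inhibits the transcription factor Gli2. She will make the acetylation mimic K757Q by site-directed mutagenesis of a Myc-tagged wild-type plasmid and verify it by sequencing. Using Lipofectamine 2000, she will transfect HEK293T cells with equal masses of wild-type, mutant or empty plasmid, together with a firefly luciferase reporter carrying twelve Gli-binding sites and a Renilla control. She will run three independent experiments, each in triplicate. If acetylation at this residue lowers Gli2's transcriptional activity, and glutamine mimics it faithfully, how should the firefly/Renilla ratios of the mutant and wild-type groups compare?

Gli2 binds the twelve sites in the reporter and drives firefly luciferase expression. Renilla is expressed from a constitutive promoter, so dividing by it corrects for differences in transfection efficiency and cell number. The ratio therefore reports Gli-dependent transcription.

Acetylation removes lysine's positive charge, and glutamine imitates that neutral state permanently. Every K757Q molecule should behave as though acetylated, whereas only a fraction of wild-type Gli2 will carry the modification at any time. The two would look alike if wild-type protein were already almost fully acetylated, but that is unlikely for an overexpressed protein in cells with active deacetylases and no added acetyltransferase. Partial acetylation would only narrow the gap. Endogenous Gli activity adds a small background common to all groups, which the empty plasmid measures.

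The K757Q group should therefore give a lower firefly/Renilla ratio than the wild-type group. Wild-type Gli2 should raise the ratio well above the empty-plasmid baseline, and the mutant should fall between the two, approaching baseline only if acetylation inhibits very strongly. The size of the reduction cannot be predicted from the hypothesis. She should average each set of triplicates and compare the groups across the three independent experiments.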